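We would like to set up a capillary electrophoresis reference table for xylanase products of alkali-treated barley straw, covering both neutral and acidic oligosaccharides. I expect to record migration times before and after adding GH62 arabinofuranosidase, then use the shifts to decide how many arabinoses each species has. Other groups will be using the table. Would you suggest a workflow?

Base your counts on two enzymes, because GH62 alone may give false zeros. A member of that family is known to leave arabinoses on consecutive xyloses in place. Among acidic fragments, it spares an arabinose with 4-O-methylglucuronic acid directly on its reducing side, yet removes it when a bare xylose intervenes. At least one GH51 removes the resistant arabinoses.

Before labelling, split each sample three ways, for 2 μM GH62, 2 μM GH51 and no addition, and leave them for 24 h at 21 °C.

Treat a blend of xylotetraose standards carrying one arabinose or an adjacent pair likewise, as what holds in one lab has not always held in another. Both give xylotetraose, so judge by substrate loss. You can suspect close spacing in GH51-only species if the pair alone outlasts GH62 and GH51 converts both. Then compare products with linear standards and locate branches by tandem mass spectrometry, turning to NMR where needed. Species that resist both enzymes may hold xylose-capped arabinose.

Publish all three migration times for each species, and enter arabinose counts as you confirm them.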